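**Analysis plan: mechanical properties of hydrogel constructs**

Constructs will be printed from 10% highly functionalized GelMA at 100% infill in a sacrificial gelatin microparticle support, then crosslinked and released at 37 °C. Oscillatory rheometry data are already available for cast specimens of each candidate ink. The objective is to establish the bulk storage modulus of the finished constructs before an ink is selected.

Provisional moduli will be calculated as cast G′ divided by 15–20 and labeled order-of-magnitude estimates that may still be high. Ordinary dilution and porosity corrections will not be used, because they predict only about threefold softening. Support particles probably enter the gel and leave pores on melting, even at full infill, and the resulting loss can outweigh differences in supplier or functionalization.

Because evidence for the divisor is limited, final selection will rest on three independent print batches, measured after release alongside same-ink castings under identical conditions.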